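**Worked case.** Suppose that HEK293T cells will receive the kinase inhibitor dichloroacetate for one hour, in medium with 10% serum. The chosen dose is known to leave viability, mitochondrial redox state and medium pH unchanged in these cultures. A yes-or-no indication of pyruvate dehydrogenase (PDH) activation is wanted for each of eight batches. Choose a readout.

**Solution.** Toxicity is the natural first concern, but this dose spares viability.

The customary readout, inhibitory phosphorylation of the PDHA subunit, shows only that an enzyme is permitted to work. Permission overstates performance if a separate step is blocked. Peroxide can impose such a block by oxidising three cysteines of the DLAT subunit, so that activity and phosphorylation fall together. Reports conflict, and experiments with oxidants need their own activity check.

For this to confound a comparison, however, the treatment must shift redox state. Here it does not, so phosphorylation keeps its ordinary meaning.

Lyse treated and vehicle cells with phosphatase inhibitors, and blot for phosphorylated and total PDHA. Divide the first signal by the second, and score a clear fall relative to vehicle as activation.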